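A cell biologist would naturally assume that removing a sorting factor slows the export of proteins from the Golgi. But knock out the factor AP-1, and fluorescent cargo drains away at about the normal speed. It escapes, apparently unsorted, in tubules that depend on microtubules. Disrupt those as well, and the delay appears.

Something similar awaits anyone who deletes COSMC, a chaperone needed by the enzyme that builds a certain sugar structure on human cells. Faint staining for the structure can remain, probably because a related chaperone keeps a little enzyme working. In each case, output that continues by a side route disguises how much the main route does.

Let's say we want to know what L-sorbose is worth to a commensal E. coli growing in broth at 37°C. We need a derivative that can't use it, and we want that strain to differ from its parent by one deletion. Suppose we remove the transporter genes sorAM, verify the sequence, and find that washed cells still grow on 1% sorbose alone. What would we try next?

Put the transporter where AP-1 and COSMC stood, and growth where we had export and staining. The side route is probably another phosphotransferase system, since these importers overlap in the sugars they accept. Compete this mutant and you'd be comparing two sorbose eaters, hiding much or all of the benefit.

The Golgi remedy, closing the bypass too, requires knowing what to close. The chaperone case offers a better option, which is to remove the enzyme that both routes serve. So return to the parent and delete sorE in frame. Without this reductase, growth on sorbose stops while growth on glucose is spared. That rests on one strain, so follow yours on sorbose for 72 hours.

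Neither analogy would tell you that sorbose can inhibit the new mutant, plausibly through accumulated sugar phosphate. Measure this separately, in broth with and without sorbose. If you find inhibition, try lower concentrations, and if it persists, report the competitive effect as lost nutrition and sugar sensitivity combined.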